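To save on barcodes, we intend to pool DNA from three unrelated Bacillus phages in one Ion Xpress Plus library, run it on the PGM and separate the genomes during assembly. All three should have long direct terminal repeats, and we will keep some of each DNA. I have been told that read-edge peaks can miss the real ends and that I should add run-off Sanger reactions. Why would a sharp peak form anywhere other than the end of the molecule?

In such libraries a dominant peak can lie about 75 bp inside a true end, in agreement with the coverage step, and the repeat then comes out too short. The reason is unsettled. Terminal DNA might be lost from the library, or a nick or fragmentation hotspot might make many fragments stop at one internal position. Pooling would remove neither, whereas run-off sequencing bypasses the library and should work in both cases.

Assemble the pool, confirm that reads bridge each contig's ends, and match the borders of each doubled region to its strongest read edges. Design two outward-facing primers per phage, within the repeat and 150–250 bp from those candidates. Use the individual virion DNAs you kept as Sanger templates.

In each trace, locate the drop to roughly half signal and Taq's untemplated A, and call the base just before the A. Walk on with a new primer if both are missing. Budget for six reactions initially, and calculate each phage's repeat from its own pair of confirmed ends.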